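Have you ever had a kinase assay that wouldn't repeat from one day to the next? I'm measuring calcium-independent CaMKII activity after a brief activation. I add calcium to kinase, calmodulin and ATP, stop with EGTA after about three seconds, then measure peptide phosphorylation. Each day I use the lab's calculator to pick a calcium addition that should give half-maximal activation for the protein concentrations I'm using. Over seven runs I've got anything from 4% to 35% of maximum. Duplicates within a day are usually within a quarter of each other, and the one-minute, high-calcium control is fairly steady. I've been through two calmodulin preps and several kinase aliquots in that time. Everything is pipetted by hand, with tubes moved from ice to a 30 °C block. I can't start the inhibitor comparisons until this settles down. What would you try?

My best bet is that free calcium differs between days. CaMKII autophosphorylation depends steeply on calcium near the midpoint, so small errors have large effects that your saturated control won't show. The calculator can't know about calcium or chelator carried in with your proteins, and with EGTA, a 0.1 pH shift changes free calcium about 1.6-fold.

I'd make one large batch of calcium buffer, with pH set at 30 °C, using EGTA below about 1 µM free calcium or HEDTA for a few micromolar. Dialyse one calmodulin prep into assay buffer, pool the kinase into single-use aliquots, and check the complete mix with an indicator. Find the midpoint experimentally at three seconds. If the calculator assumes equilibrium, it can overestimate brief activation, because calmodulin takes time to load when calcium is limiting. That could explain why every run falls below 50%, though not the daily variation. Make sure the stop has enough EGTA and pH buffering for the new mix.

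Temperature comes next, because tubes from ice won't warm in three seconds. Prewarm for a fixed two or three minutes. Hand timing probably explains more of your duplicate scatter, and a metronome and preloaded stop pipette will help.

To separate these, run a prewarmed, six-point calcium titration with both calmodulin preps on two days. A shift between preps suggests carryover or concentration error, a shift between days suggests solution preparation, and agreement points to temperature.

If it still wanders, compare inhibitors at saturating calcium, on ice to keep autophosphorylation below its plateau, with same-day vehicle controls.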